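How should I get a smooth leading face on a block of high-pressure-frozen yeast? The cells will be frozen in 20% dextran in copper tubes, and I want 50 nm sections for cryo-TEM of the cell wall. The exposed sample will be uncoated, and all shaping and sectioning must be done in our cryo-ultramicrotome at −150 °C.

Most people would ask about ice crystals first, but 20% dextran is a standard cryoprotectant for this preparation.

Smoothing a face beneath an unprotected top does recall a difficulty in cryo-lift-out. There, the ion beam probably carries the top's unevenness into the face, spoiling the subsequent coat and streaking the lamella. The remedy is to cap the top with platinum, polish, and then coat the face, although experience is mixed and anyone milling should check it on a trial section.

That process needs a beam passing through the top, and your instrument cuts with a knife. A platinum cap would have nothing to shield against. Trim away the copper, face the block with a diamond trimming knife, and shape a small square tip about 100 µm across. Then cut your ribbons as usual, leaving the block uncoated.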